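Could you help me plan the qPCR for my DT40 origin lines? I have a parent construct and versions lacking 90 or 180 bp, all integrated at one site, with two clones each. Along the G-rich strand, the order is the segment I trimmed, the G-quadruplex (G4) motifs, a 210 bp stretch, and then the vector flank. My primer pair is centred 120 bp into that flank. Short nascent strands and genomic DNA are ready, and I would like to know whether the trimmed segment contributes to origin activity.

Dismissing a difference between these lines as an artefact of primer position would be a mistake. That problem arises when an edit changes the length of DNA between the last required G4 and the amplicon. The primers then sample another part of the nascent strand peak, which can make a shortened origin look stronger. Your deletions lie upstream of the motifs. In all three constructs, the amplicon midpoint remains 210 + 120 = 330 bp downstream, so your one shared pair is appropriate.

Go ahead with it on all six clones. Calibrate it on genomic DNA from each line, and confirm that it gives a single insert-specific product. In every nascent strand preparation, also measure a strong endogenous origin and a background site about 5 kb from the insert. Divide the calibrated insert signal by the endogenous origin's signal, accounting for copy number, and compare each deletion with the parent.

A drop in both clones of a deletion would suggest that the missing DNA contributes to initiation at this site. You have no need to order separate primers for each construct.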